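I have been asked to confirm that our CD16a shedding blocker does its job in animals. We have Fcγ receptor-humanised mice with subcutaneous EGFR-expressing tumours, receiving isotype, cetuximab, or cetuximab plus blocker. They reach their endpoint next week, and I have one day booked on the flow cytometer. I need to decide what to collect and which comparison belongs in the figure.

I will collect blood and make its NK cells my primary readout. Gating live CD45⁺CD3⁻NK1.1⁺ cells and staining with a non-competing CD16 clone, I will check that cetuximab lowers the CD16a⁺ percentage against isotype, then that adding blocker prevents this loss. The tumour is tempting, but its NK cells and macrophages can show lower CD16a under an effective combination, probably because synthesis and internalisation also set surface levels there. Low tumour staining therefore would not show failure. The evidence for this pattern is narrow, so my cetuximab-only comparison is essential.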